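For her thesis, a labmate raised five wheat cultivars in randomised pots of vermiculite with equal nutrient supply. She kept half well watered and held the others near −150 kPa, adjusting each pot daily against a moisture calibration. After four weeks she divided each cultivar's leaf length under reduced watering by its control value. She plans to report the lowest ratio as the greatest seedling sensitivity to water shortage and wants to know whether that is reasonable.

Such ratios can mislead when the growing medium hardens as it dries. Loamy sand, even loosely packed, can reach about 1 MPa under moderate drying, enough to stunt wheat through root impedance alone. Her plants grew in vermiculite, however, which barely hardens. That competing cause is absent, so her reading is reasonable and she has no need for loaded sand columns.

She should proceed with the ordinary analysis. Taking the pot as the replicate, she can fit log leaf length against cultivar, watering and their interaction. The interaction tests whether cultivars differ in proportional response. Back-transforming each cultivar's dry-minus-control difference gives her ratio and its confidence interval. Her daily adjustment already guards against larger plants spending longer in drier conditions.

If the lowest ratio is clearly separated from the others, she can name that cultivar the most sensitive to water shortage, as judged by seedling leaf growth near −150 kPa. If several are indistinguishable, she should report them as a group.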